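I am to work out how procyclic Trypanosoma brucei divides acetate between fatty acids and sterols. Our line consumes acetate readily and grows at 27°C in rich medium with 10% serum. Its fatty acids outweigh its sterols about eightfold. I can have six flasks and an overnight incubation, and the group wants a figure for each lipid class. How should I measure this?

Poor uptake is the obvious worry, but this line consumes acetate, so I can drop that.

What bothers me more is that any percentage I measure will cover a large stock, much of it uninvolved. A strong change in a minority looks feeble once averaged with everything else. Cell biologists meet this when stress sends some dividing cells into a protective resting state: score them all as dividing, and the sheltered cells blur the benefit of rest.

My mixed group would be total fatty acids, with fresh molecules among inherited and serum-derived ones. At equal incorporation, their 13C excess would be an eighth of that in total sterols. I could end up telling everyone that acetate feeds sterols alone.

In fact, these cells put similar amounts into both, although overnight 13C enriches endogenous sterols and leaves total fatty acids at background. Pool size probably helps hide the synthesis, so I need a tracer with almost no natural background.

I'll give 10^8 cells 16 hours in 5 ml containing 4 mM acetate and 10 µCi of [1-14C]acetate. After extracting the lipids, I'll transesterify half for methyl esters, keep half untreated for sterols, and run both by thin-layer chromatography. Dividing each band's dpm by the medium's dpm per nmol of acetate will give the two figures.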